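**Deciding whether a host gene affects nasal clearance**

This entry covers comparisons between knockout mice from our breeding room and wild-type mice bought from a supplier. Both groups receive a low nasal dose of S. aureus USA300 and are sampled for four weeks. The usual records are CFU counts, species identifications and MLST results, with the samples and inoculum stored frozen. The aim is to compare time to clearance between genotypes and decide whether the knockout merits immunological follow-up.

A clearance curve is meaningful only if it follows the strain you gave. Purchased mice can carry resident S. aureus that is ST8, like USA300, and may yield only that resident after dosing. Wild-type mice could then seem to retain an inoculum that never established, and a difference in source would pass for a gene effect.

1. **Screen before dosing.** Take nasal and fecal cultures from every shipment and homebred cohort, and freeze any isolates. Past negative results do not cover new animals.
2. **Exclude or separate carrier cages.** Residents may block establishment regardless of genotype. Use littermate controls where possible, since source also affects other flora.
3. **Keep separately caged shams from each source and shipment.** Positive shams warn of missed carriage or cross-contamination.
4. **Establish strain identity before drawing curves.** Sequence the spa repeats of recovered colonies, the inoculum and residents, because MLST's seven conserved genes cannot separate ST8 strains. A mismatch points to another strain. Confirm matches by genome comparison or a validated strain-specific marker when residents share the type or baselines are missing.
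5. **Type enough colonies.** With n random picks, you miss a strain at frequency f with probability (1 − f)^n. Fourteen picks miss a 20% minority about 5% of the time, so rarer persistence can escape detection.
6. **Recalculate each time point.** Multiply total CFU by the matching fraction of typed colonies, so that residents do not inflate the burden.
7. **Compare genotypes last.** Report the proportion with confirmed inoculum, then compare clearance among baseline-negative mice in which it established, accounting for cage. Mismatches clustered by cage or shipment suggest prior carriage.

For completed experiments, type the stored samples before committing to follow-up. These steps are reasoned precautions based on incidental findings at one facility, so use our screening records to judge how often our mice are affected.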